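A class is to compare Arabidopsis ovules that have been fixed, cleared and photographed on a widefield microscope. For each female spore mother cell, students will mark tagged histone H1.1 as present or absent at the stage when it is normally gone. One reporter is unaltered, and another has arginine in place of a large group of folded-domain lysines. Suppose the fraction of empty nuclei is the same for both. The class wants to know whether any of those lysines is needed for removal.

The usual approach subdivides only the mutants that persist, and its flaw is that a large group of substitutions can hide the effect of one member.

Question 1. Do the matching counts exclude these lysines?

They do not. In these cells, H1.1 carrying a large folded-domain block is depleted like wild type, while one of the same substitutions alone makes it persist. The group remains unresolved.

Question 2. Would counting more ovules, or switching to live imaging, settle the matter?

Neither would, because both still measure the same heavily substituted protein. Why it hides the site is unknown, but a single-site mutant removes the accompanying changes whatever they are doing.

Question 3. What should the class examine next?

They should rank the lysines by existing ubiquitination evidence and mutate about six of the best to arginine. They should score coded slides from several independent lines beside wild type and sequence any unexpected negatives. When a set persists, they should compare its suspected site alone with its remaining sites, and follow the construct that keeps its signal.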